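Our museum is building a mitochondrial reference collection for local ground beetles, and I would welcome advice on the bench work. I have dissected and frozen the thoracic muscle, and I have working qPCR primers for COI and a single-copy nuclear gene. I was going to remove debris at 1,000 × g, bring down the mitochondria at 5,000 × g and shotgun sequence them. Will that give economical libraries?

It may not. Nuclear DNA can outlast a 1,000 × g spin, and in moths it leaves the following mid-speed pellet no better than whole tissue. Treat that spin as cleanup, and recover mitochondria from its supernatant at 13,000 × g.

The right force for beetles needs checking. Give aliquots of cleared homogenate 2,000, 4,000, 6,000 or 8,000 × g before the final spin, each for 10 minutes at 4 °C. Using your primers, compare both pellets with unspun homogenate. Keep whichever setting maximizes the final mitochondrial-to-nuclear ratio while leaving enough DNA for library preparation.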